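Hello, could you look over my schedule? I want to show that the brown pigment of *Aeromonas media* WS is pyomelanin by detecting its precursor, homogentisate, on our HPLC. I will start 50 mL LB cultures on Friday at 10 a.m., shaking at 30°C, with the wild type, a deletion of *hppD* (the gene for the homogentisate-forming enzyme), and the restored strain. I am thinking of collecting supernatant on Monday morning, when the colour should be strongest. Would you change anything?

Collect at 24 hours, which means Saturday at 10 a.m. In your strain and conditions, homogentisate peaks about then, as colour first shows. The signal is weak twelve hours either side and undetectable by day two, so Monday's dark broth would wrongly suggest that the pigment is not pyomelanin.

Spin out the cells, immediately add 100 µL of glacial acetic acid per mL, spin again, and freeze at −20°C. Run all three strains against a homogentisate standard, expecting the peak to vanish with the deletion and return with restoration. Use Monday for scoring colour.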